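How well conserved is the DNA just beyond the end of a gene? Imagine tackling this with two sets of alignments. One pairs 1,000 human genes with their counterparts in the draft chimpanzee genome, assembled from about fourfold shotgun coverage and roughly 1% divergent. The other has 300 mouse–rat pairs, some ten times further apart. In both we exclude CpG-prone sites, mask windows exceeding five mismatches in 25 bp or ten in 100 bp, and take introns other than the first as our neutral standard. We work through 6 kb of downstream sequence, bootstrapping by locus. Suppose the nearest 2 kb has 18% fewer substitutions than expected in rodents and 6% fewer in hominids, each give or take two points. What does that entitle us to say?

We should first ask whether the draft chimpanzee sequence could have produced the gap. Miscalled bases fall on flanks and introns alike, so they add to both counts and dilute any proportional shortfall. With only 1% divergence to work with, that deserves a quick calculation. Even a generous allowance of one error per thousand bases would make up about a tenth of the observed differences, and correcting for it would lift 6% only to roughly 6.7%. To shrink 18% to 6%, errors would have to supply two thirds of all the mismatches we see, or about one wrong base in 150. That is far worse than we would expect from an assembly at fourfold coverage, especially once the worst patches are masked, so we can set sequencing error aside.

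The mask itself cuts much more deeply into the rodent alignments, where ten mismatches in 100 bp is ordinary. By trimming the faster evolving introns hardest, however, it should tend to understate rodent constraint, so it does not explain the gap either.

Treating our uncertainties as standard errors, we have a difference of 12 points with an error of about three, and the hominid value itself lies three standard errors above zero. We can therefore say that the 2 kb beyond a gene is conserved relative to introns in both groups, but much more weakly in hominids, where the measured constraint is about a third of that in rodents.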